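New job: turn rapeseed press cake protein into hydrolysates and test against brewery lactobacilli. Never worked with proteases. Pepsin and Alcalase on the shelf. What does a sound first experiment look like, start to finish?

I'd run a small time course with both enzymes and test it against two or three brewery isolates.

First extract the protein. Stir 20 g of milled, preferably defatted cake in 200 mL water at pH 10 for an hour and centrifuge. Dialyse the supernatant at 3.5 kDa to reduce phenolics and glucosinolates. This also keeps napin, a promising basic protein that acid precipitation largely leaves behind. Measure protein and adjust to about 10 mg/mL.

Digest 20 mL with pepsin at pH 2 and 37 °C, using 1 mg per 50 mg protein. Digest another 20 mL with Alcalase at pH 8 and 50 °C, using 2 µL per 100 mg. Correct the pH as it drifts. Sample at 0, 0.5, 2 and 4 hours. Stop the pepsin samples by stirring in 1 M NaOH to a stable pH 8, since heat can weaken some antibacterial digests. Rapeseed may be unaffected, which you can check by heating half of one sample. Alcalase is active at pH 8, so heat those samples at 90 °C for 10 minutes. Adjust all to pH 6, spin and filter-sterilise. Confirm digestion on a Tricine gel.

Test twofold dilutions from about 5 mg/mL in triplicate in MRS, with roughly 500,000 cells/mL. Incubate sealed plates at 28 °C and follow OD600 for 72 hours. Include enzyme-only and undigested controls treated identically, untreated cells, and nisin as a positive control. Uninoculated sample wells matter because rapeseed extracts are coloured and can turn cloudy.

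Repeat hits with a fresh digest, then try them in beer. If nothing inhibits, concentrate the digests and try half-strength MRS, since rich media can mask activity.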